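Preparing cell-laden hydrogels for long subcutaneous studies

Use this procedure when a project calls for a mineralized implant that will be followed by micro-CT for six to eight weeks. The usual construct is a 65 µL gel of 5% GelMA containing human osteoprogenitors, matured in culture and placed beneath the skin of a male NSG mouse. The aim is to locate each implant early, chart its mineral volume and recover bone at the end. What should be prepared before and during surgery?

The essential addition is BMP-2 on the day of surgery. Gels implanted straight from culture lose their mineral and form no bone, so waiting for a later scan gives less signal. Limited observation puts the visible period at about three weeks, with nothing detectable after about five.

1. **Start with three days of mineralization medium.** Supplement growth medium with 9 mM calcium chloride, 4.2 mM dipotassium phosphate, 100 µg/mL osteopontin and 25 mM HEPES. This makes BMP-2-loaded implants detectable by one week after surgery.

2. **Change to osteogenic medium.** Continue until total culture time reaches either one or four weeks. The cells mature during this period, but a well-mineralized gel still needs step 3.

3. **Load each gel with 22.5 µg BMP-2 in 40 µL fibrin glue at implantation.** Subcutaneous tissue does not normally make bone, and BMP-2 induces it by recruiting and differentiating progenitors. Treat this amount as the starting dose. Smaller amounts and other osteoinductive factors are untested.

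4. **Scan at baseline, at one week and at intervals to the endpoint.** Keep the threshold fixed so that volumes are comparable. Expect mineralized volume to rise for about two months.

5. **Collect the implants for histology.** CT shows mineral, and sections are needed to establish bone. Expect marrow-containing bone of mixed human and mouse origin, with a shell made by the host. Do not label it as retained culture mineral, because the fate of that deposit is unknown.

6. **Reschedule any project that forbids BMP-2.** Scan a few untreated implants at baseline and weekly through the intended endpoint, at a fixed threshold. Expect fading, in which case the first thing to try is finishing measurements by about week 3.

For a standard six-to-eight-week study, put BMP-2 and fibrin glue on the surgical checklist and load every gel.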